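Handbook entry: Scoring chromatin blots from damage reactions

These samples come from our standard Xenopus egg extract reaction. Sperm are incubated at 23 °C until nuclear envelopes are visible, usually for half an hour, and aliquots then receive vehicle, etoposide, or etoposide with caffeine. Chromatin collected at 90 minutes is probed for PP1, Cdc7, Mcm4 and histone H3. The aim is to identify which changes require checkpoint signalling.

These nuclei assemble before etoposide arrives. Given with the sperm, it would trap topoisomerase II during decondensation, keeping nuclei small and reducing Cdc7 without the checkpoint. Our schedule avoids that, so score normally.

1. Normalize PP1 and Cdc7 to H3, because chromatin recovery varies.
2. Halve the Mcm4 band and calculate 100 × upper signal / total signal to measure hyperphosphorylation. Expect little change, since Cdc7 is plentiful.
3. Score caffeine-reversed changes as checkpoint-dependent, because caffeine inhibits checkpoint kinases.
4. Verify the pattern in a second extract, because laboratories report differing outcomes.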